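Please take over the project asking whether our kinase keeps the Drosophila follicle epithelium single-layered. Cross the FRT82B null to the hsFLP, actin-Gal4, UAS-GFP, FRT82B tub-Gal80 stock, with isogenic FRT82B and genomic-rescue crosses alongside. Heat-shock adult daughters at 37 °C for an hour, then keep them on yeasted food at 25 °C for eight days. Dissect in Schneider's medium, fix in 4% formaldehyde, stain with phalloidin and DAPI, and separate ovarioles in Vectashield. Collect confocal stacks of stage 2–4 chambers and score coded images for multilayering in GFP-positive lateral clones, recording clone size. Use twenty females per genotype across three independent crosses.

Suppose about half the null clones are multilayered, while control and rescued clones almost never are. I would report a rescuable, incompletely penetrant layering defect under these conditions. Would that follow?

I will start with whether green cells are really the cells I want to score. Recombination at FRT82B separates the null allele from tub-Gal80, so a daughter cell homozygous for the mutation loses the repressor and expresses GFP. Positive marking also means that dissection damage, which can make cells lose fluorescence, is unlikely to create false clones.

Timing could matter, because both Gal80 and the kinase may persist after recombination. Eight days at 25 °C, however, is long enough for the original transient clones to have moved beyond stages 2–4. Marked cells in these young chambers should descend from follicle stem cells and have divided repeatedly, diluting inherited protein. Residual kinase is therefore an unlikely explanation for the normal-looking half. Small clones may show defects less often, but size is recorded, and incomplete penetrance describes the observation without asserting its cause.

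Next I wonder whether normal tissue could look multilayered. Young chambers are small and curved, so a glancing optical section can appear to stack nuclei, and polar and stalk cells complicate the ends. Scoring lateral clones through full stacks, with phalloidin outlining cells, addresses both problems. Mounting distortion should also affect control and rescued clones, yet these almost never show the defect.

A second mutation on the same chromosome arm would become homozygous alongside the null, but genomic rescue makes that explanation improbable. The isogenic control covers heat shock and marker expression. Severely affected clones might be lost before dissection, and later stages might behave differently, so the fraction need not hold elsewhere. The proposed wording does not claim that it does, nor does it name a mechanism.

I am fairly confident that the conclusion would follow, and I would go ahead as planned. The risk of an artefact producing frequent multilayering that disappears with rescue seems low, so I would report a rescuable, incompletely penetrant layering defect under these conditions.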